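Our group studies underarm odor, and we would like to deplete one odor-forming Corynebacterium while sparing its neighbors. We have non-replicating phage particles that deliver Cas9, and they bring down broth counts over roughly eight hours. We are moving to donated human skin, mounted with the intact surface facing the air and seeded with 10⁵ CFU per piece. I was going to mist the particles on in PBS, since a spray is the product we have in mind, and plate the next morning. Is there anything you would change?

I would replace the mist with a hydrogel for this first test. Your particles only supply instructions, and the bacterium has to build Cas9 and the guide itself. That route to killing takes eight hours in your broth, whereas a light film of PBS may be gone in 15 minutes or so. Drying probably stalls expression, so you could discard a good construct even though it reached the cells.

1. Obtain a sterile, water-based gel. Avoid cosmetic bases containing antimicrobials, and confirm that both particle activity and bacterial viability hold up in it.
2. Spread some on spare skin under your real incubation conditions and see whether the surface is still moist after eight hours. This is the most important check. If it fails, use a thicker layer or a non-absorbent film across all arms.
3. Work out particles per piece as MOI × CFU at dosing. At an MOI of 500 you need 5 × 10⁷, which in 10 µL calls for a stock of 5 × 10⁹ per mL.
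4. Combine that gently with roughly 40 µL of gel right before application. Transfer it by positive-displacement pipette, cover all the seeded skin and do not air-dry it.
5. Include gel with non-targeting particles and gel alone, as damp skin may support different growth. Also run both kinds of particle in PBS.
6. The next morning, collect bacteria from the skin and any film. Within each vehicle, calculate killing as mean log₁₀ CFU for non-targeting particles minus mean log₁₀ CFU for targeting particles.

Should the gel arm fail, rule out early drying before you concentrate the stock or choose another guide.

This advice rests on sparse work with a staphylococcal phage, and it is untested for Corynebacterium and non-replicating particles. Gel might also work simply by improving contact. Your PBS arms will show whether a plain liquid remains an option.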